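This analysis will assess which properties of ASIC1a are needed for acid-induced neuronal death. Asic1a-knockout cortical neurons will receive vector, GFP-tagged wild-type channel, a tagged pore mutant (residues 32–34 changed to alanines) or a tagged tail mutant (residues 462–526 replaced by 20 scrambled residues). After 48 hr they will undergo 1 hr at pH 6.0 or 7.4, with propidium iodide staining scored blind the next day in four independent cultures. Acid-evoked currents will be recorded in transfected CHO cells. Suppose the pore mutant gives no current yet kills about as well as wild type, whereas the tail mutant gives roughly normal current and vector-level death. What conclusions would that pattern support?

We have two mutants that each lose one function and keep the other, so let's see whether anything besides the intended changes could produce that.

Could either simply fail to reach the surface? The tail mutant gives roughly normal current, so it folds, assembles and reaches the membrane. The pore mutant's silence alone could mean retention inside the cell, but it still lets extracellular acid kill as well as wild type does, which is hard to reconcile with a serious delivery failure. General toxicity from misfolded protein would show up at pH 7.4. Faulty trafficking therefore explains this pattern poorly.

Next, we measure current in CHO cells and death in neurons, so does the comparison carry across? The knockout neurons still have ASIC2 subunits, which might partner the pore mutant and restore some current. To explain the result, though, channels containing defective pore subunits would have to restore essentially full killing. Likewise, the tail mutant would need a severe, neuron-specific delivery defect to fall all the way to vector level despite normal CHO currents. Both are possible, but we would need two separate exceptions to rescue the idea that current alone drives death. Recording from GFP-positive neurons would be a useful confirmation.

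So the pattern supports the conclusion that, in this assay, ion conduction through ASIC1a is neither necessary nor sufficient for acid-induced death, whereas the native C-terminal region, residues 462–526, is required. That points to a nonconducting signalling role for the tail, without identifying its partner or excluding a contribution from ion flux under other conditions.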